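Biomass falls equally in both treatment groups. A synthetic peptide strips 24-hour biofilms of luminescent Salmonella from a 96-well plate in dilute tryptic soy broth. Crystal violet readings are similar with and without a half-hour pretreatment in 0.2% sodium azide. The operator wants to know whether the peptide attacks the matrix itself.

Preservative-strength azide is the customary choice, but it can leave biofilms responsive. Silencing may take about 6% (w/v) for 2 hours. Evidence for that dose is slim, so titrate 0.5–10%, reading luminescence every 15 minutes, and pick the lowest dose that holds background. Pretreat, then compare peptide against vehicle with azide maintained or withdrawn. Check that azide alone spares biomass. Dispersal only after withdrawal points to active cells, while dispersal during suppression suggests direct action. Azide can be lethal, so weigh it in a hood and rinse before acidic steps.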